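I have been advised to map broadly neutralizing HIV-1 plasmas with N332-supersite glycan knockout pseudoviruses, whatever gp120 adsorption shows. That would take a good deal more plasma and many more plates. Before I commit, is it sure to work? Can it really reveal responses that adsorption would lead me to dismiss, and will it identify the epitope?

Yes, it reveals such responses. Some broad plasmas are barely depleted by monomeric gp120 and still lose titer when the supersite glycans are missing. Dismissing them undercounts N332 responses. How many you gain is less predictable, since some laboratories find that gp120 removes most of the broad activity. Compare the two readouts on your own plasmas.

Run single and double knockouts beside their parent viruses in TZM-bl cells. Look for ID50 to fall more than 2-fold in at least four backgrounds, preferably spanning subtypes. These are serviceable criteria, though they have not been shown to beat other choices.

A positive result does establish that neutralization depends on those glycans. It stops short of confirming the epitope, as an isolated antibody could. Nor will every plasma get an assignment, even with the parallel tests you should run for the apex, gp120-gp41 interface and membrane-proximal external region.

Budget the plates, and put every broad plasma through the knockouts.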